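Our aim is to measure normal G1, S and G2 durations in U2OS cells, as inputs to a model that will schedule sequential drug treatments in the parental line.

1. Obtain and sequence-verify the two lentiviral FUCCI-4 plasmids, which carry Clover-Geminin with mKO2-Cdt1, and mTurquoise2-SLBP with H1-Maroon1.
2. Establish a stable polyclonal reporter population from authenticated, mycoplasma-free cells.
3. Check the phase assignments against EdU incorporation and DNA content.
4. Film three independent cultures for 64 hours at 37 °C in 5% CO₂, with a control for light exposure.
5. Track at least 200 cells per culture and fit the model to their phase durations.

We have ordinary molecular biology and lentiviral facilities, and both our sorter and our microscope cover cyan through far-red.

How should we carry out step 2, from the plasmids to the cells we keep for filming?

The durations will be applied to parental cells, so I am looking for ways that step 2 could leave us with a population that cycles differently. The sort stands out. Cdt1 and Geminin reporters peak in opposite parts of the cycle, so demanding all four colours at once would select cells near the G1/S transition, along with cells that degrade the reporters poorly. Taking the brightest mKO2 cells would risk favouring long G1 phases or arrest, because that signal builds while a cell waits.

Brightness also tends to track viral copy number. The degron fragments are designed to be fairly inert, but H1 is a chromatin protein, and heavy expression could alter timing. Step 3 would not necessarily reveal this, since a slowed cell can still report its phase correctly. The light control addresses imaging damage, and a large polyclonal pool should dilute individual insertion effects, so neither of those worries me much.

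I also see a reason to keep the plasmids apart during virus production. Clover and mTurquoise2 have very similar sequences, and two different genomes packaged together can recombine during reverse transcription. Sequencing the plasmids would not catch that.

Before packaging anything, though, do we need the histone at all? It reports chromosome condensation in mitosis, whereas Cdt1, Geminin and SLBP already distinguish G1, S and G2. I can see mitosis begin from cell rounding and the dispersal of nuclear Clover. Keeping H1 would mean permanently adding a chromatin protein that could slow the cycle we want to time, and a moderate gate would only reduce that exposure. With ordinary cloning available, there is little reason to accept the risk.

I would delete H1-Maroon1 from the SLBP plasmid and sequence the junction, then package the two vectors separately and transduce early passage U2OS at low multiplicity. After about a week, I would collect tens of thousands of cells showing turquoise with either Clover or mKO2, leaving out those brightest for both mKO2 and turquoise, which may be arrested. I would expand them briefly and freeze a bank. Once its doubling time and phase fractions match parental cells grown alongside, early passages from that bank can be filmed.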